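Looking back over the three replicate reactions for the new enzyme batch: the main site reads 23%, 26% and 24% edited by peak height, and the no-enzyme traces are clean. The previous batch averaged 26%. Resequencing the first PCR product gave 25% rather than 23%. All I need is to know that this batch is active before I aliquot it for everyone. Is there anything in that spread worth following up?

No, there's nothing to follow up. The batch is active, so go ahead and aliquot it.

Your replicates average about 24%, against 26% for the previous batch, and the no-enzyme traces are clean. Resequencing the same PCR product moved the reading by two points, so the readout alone can account for differences of this size. That is normal for Sanger peak heights.

Make single-use aliquots in low-binding tubes, keeping everything on ice, then snap-freeze and store at −80°C. Put the batch number, concentration and assay conditions on the box with the 24% result, and keep a couple of aliquots back as the reference for the next prep.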